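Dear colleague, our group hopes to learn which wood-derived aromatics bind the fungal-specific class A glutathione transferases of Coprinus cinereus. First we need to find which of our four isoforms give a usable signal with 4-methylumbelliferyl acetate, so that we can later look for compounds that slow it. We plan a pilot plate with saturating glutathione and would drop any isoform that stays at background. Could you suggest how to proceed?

Please keep all four until you have also tried them without glutathione. These enzymes have a slow esterase activity that needs none, and at 5 mM it stimulates some isoforms while others disappear into the background. Your pilot could eliminate a useful protein.

First, run each isoform at 2 µM with 200 µM ester in 30 mM Tris-HCl, pH 8.0, at zero and 5 mM glutathione. Follow fluorescence minute by minute for an hour (355 nm excitation, 460 nm emission). Judge each initial rate against an enzyme-free well of the same composition, because glutathione alone splits the ester. A clear excess under either condition establishes activity.

Next, try a handful of aromatics on the glutathione-free reaction. Certain small aromatics slow it in some C. cinereus isoforms, which may reflect binding, though the reporter might not suit all of yours. Check whether they quench 4-methylumbelliferone, and confirm a few by an independent binding technique such as calorimetry.

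Take the isoforms that pass into a trial screen without glutathione, using 2 µM enzyme, 0–500 µM ester and 0–10 mM ligand.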